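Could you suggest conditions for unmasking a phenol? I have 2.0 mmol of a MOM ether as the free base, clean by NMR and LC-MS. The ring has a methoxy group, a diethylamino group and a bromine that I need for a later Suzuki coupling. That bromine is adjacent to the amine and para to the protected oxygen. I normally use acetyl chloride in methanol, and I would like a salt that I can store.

Use acetyl bromide this time. Acetyl chloride produces HCl, which can strip bromine from a ring like yours and install chlorine in its place. The chloro compound may be hard to separate and would be less reactive in your coupling. The proposed cause is protonation at the brominated carbon, followed by halide carrying bromine away. If that halide is bromide, the resulting Br₂ can rebuild your compound.

This has little precedent, so begin with 0.20 mmol in 2 mL of dry methanol. At −60 °C, add 60 µL of acetyl bromide dropwise, as the reaction is exothermic. Hold it there for 30 minutes, then allow about 12 hours at room temperature. Once the ether is consumed, concentrate under vacuum and keep the hydrobromide without washing it. Leave out anisole and similar scavengers, which could trap bromine.

Before committing the rest, examine the crude by LC-MS. Counting from the ⁷⁹Br ion, look 78 units lower for a halogen-free species and 44 lower for a 3:1 chlorine pair. Get a bromide analysis too, so that you know the formula weight.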